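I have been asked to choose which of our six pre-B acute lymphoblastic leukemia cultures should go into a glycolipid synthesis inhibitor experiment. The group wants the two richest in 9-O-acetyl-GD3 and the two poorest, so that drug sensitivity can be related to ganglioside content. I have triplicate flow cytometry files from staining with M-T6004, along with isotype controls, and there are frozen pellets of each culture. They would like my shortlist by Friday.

The only measure of lipid here is an antibody that recognizes sugars. In pre-B leukemia lysates, M-T6004 and D1.1 detect numerous proteins, including bands near 75 and 100 kDa, the latter containing sialylated nucleolin. My brightest culture might simply carry more reactive glycoprotein, and an isotype control would not reveal that.

I will therefore extract lipids from equal cell numbers and rank the cultures by mass spectrometry or thin-layer immuno-overlay against a standard. I must omit alkaline cleanup, which removes O-acetyl groups.

Alongside that, I will lyse cells in 1% Triton X-100 at pH 7.4 and probe adjacent blot strips with M-T6004, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid. Enough of that modification survives SDS-PAGE and transfer to be detected. The known pattern comes mainly from one patient-derived line, so ours may differ.

These blots cannot supply a correction factor, because they do not measure the protein share of surface staining. The shortlist will have to wait for the lipid measurements.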